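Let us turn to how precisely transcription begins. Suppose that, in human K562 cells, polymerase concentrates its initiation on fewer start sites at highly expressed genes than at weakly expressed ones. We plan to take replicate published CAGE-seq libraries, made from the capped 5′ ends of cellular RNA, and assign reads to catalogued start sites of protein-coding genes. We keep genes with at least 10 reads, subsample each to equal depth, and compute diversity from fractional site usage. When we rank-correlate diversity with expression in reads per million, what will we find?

If this analysis gave you the wrong answer despite agreeing replicates, the first place I would look is the RNA itself. CAGE counts capped molecules that survive in the cell, so each site's signal reflects both initiation and transcript lifetime. Replicates share that filter, and subsampling cannot remove it.

To erase or reverse your supposed relationship, though, decay would have to make weakly expressed genes look systematically more focused, or strong ones more dispersed, by as much as the real difference. The most unstable RNAs, such as enhancer and upstream antisense transcripts, are largely outside your catalogued protein-coding starts. Neighbouring starts within a promoter usually produce almost identical messages with similar lifetimes. Distant alternative promoters can yield RNAs of different stability, which will shift individual genes, but there is little reason to expect a bias large and consistent enough to cancel the trend. Differences in stability between genes mostly add scatter to the expression axis. Nascent capped RNA data, such as GRO-cap, would let you test initiation directly.

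The other concern is sampling. Unequal depth would make weak genes look less diverse and mask the relationship, but your subsampling deals with that. With only 10 reads per gene, individual estimates will be noisy and often tied, which weakens the rank correlation. Across thousands of genes, that is unlikely to hide a real trend, and it should not flip the sign.

You should find a negative correlation in each replicate, with highly expressed genes showing lower start site diversity. It will probably be modest and weaker than the underlying relationship, although the premise doesn't fix its size. Keep expression calculated from the full counts before subsampling, and the plan is sound as it stands.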